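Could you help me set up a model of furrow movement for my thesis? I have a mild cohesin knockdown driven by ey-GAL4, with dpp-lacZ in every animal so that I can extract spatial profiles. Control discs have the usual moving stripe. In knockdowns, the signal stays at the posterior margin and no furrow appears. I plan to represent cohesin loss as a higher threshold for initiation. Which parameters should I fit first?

First cross dpp-lacZ out and see whether the knockdown still lacks a furrow. Your model assumes that cohesin loss alone blocks initiation, but every affected disc also carries the reporter. In sensitized tissue it can turn faulty progression into apparent failure to start, even while controls develop perfectly. Whether it does so with cohesin is an open question, so I would proceed as follows.

Set crosses that yield ey-GAL4 alone, with the reporter, with the hairpin, and with both. Keep them in one incubator and use siblings where you can.

For each genotype, count discs with a morphological furrow, measure the eye field, and divide Elav-positive area by field area. Compare the drop from control to knockdown in the two backgrounds. Unequal drops mean your existing profiles include a modifier's contribution.

If reporter-free knockdowns have posterior medial photoreceptors, model impaired progression, adding defective marginal reinitiation if the edges lag. Take your signaling profiles from phospho-Mad staining in those animals.

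Reuse the lacZ images only if both knockdowns prove equally severe under conditions where worsening would be visible.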